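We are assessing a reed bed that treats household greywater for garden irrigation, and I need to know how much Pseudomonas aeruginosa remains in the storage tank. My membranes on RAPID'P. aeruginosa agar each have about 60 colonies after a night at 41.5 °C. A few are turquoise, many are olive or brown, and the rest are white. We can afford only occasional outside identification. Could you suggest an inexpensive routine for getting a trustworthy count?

Take the olive and brown colonies along with the turquoise ones. In treated sewage, most P. aeruginosa are brown-tinged, and purely blue or green colonies usually belong to other species.

Streak each directly onto fresh RAPID'P. aeruginosa agar, eight per plate at most, for 21 ± 3 hours at 41.5 °C. Count only blue, green or brown regrowth. With effluent, about a quarter fail once off the membrane, yet almost every true colony returns.

Greywater may behave differently, so spend your identification budget checking passes and failures, keeping backups on non-selective agar.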